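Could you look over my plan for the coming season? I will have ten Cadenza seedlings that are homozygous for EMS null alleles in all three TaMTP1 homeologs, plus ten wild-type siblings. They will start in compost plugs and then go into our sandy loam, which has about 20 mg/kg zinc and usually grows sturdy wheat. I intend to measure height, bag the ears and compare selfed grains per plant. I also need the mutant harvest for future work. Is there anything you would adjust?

The figure that catches my eye is 20 mg/kg. That is half the zinc of ordinary compost, where Cadenza triple knockouts are male- and female-sterile from zinc toxicity, and it is still not a safe level. In such sandy soil they grow to normal height but set no selfed seed. Wild-type pollen fertilizes a few florets, and those grains fail to fill.

Here is what I would do instead.

1. As soon as genotypes are confirmed, wash the plug compost from the roots.
2. Pot all twenty plants in a mix of equal volumes of sand and perlite.
3. Combine 0.005 µM ZnSO₄ with 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, and adjust to pH 5.8.
4. Give this three times a week through to ripening.

Your mutants will then set seed as well as their siblings. Lowering zinc alone in another medium is unproven, so leave out the loam and follow the whole recipe.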